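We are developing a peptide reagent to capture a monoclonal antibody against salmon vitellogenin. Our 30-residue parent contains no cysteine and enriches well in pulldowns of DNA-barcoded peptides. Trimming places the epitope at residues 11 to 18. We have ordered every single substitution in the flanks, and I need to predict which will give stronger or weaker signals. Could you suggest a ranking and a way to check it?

A quick ranking would put the cysteine variants first, on the theory that dimers bind with greater avidity, and would probably have the direction backwards. In PepSeq, a lone cysteine tends to reduce enrichment even far from the epitope. Rank those variants below the parent at every flanking position.

Give the other amino acids no preferred direction, but allow wide uncertainty, because individual variants can score well above or below the parent.

To check the ranking, run the variants and parent in triplicate with plenty of nonbinding peptides, and calculate enrichment Z scores against buffer-only controls. Divide each variant's mean Z by the parent's, then group these ratios by the amino acid introduced. The cysteine median estimates the fraction of signal retained. The spread of the other ratios shows how much context alone moves the score.

The evidence for the cysteine penalty comes from very few antibodies, and disulfide formation is an untested explanation, so take its size from your own run. Confirm any apparent affinity improvement by surface plasmon resonance.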